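It is easy to mistake a heavy pellet for a good alginate yield when calcium chloride is added to a mild seaweed extract. Calcium brings down other substances as well, including fucose-rich polysaccharide, so the weight can be many times the alginate present.

Weighing living cells sets a similar trap. Mass accumulates faster as some cells enter mitosis, but blocking their swelling can remove the excess without altering protein synthesis, perhaps by preventing ion uptake. In both cases, an indiscriminate measurement makes its intended target look too large.

Exercise.

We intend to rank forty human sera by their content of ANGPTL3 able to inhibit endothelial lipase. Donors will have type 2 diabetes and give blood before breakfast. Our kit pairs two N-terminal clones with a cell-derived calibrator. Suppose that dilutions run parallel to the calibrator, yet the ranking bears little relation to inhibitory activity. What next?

Solution. Ask what else the kit collects. Like calcium, it gathers the desired material, here trimer, together with something else. Most ANGPTL3 in healthy serum appears to be full-length monomer, unable to inhibit the lipase, while the calibrator is largely trimer. The active pool is thus overstated, and if the proportions vary in diabetes, the ranking could be scrambled despite parallel dilutions.

Swelling can be switched off, but monomer is already in the tube, so the assay must ignore it. Biotinylate one portion of a single clone for capture and label another for detection, leaving captured monomers nothing to bind with. Confirm that size-fractionated serum gives one early peak, which should grow with a trimer spike and hardly change with a trimerisation-defective mutant. Then rank the sera again by trimer, recording each trimer-to-total ratio.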